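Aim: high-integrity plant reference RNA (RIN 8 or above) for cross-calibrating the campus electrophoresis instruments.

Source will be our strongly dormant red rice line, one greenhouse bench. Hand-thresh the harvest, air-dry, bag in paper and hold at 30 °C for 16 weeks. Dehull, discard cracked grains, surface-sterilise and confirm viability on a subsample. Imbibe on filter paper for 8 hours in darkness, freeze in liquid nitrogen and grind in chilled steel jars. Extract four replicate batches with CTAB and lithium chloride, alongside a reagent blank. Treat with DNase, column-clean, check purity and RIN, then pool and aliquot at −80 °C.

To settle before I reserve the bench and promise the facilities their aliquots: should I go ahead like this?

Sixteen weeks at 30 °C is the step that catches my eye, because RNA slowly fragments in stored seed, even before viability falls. Would anything later in the plan undo that damage? A dry grain cannot replace its ribosomes, so breaks accumulate throughout the hold, and warmth speeds the chemistry. RIN mainly reflects those same ribosomal RNAs. Eight hours of imbibition restarts metabolism, but is unlikely to renew much of the stored pool. The viability test offers little comfort, since an embryo can germinate with partly fragmented RNA. CTAB, frozen grinding and column cleaning suit starchy grain, but they cannot mend molecules that were already broken.

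All four batches share that history, so all could fall short of RIN 8 together. You would learn this only after months of growth and storage, and re-extraction would be unlikely to help. The size of the loss is uncertain, but the target leaves little room, and the hold buys you nothing. Its purpose is to release dormancy, and a grain need not germinate to yield RNA.

I would reserve the bench but omit the warm hold, extracting from freshly harvested, air-dried dormant grain. Take the first ripe grains through the full protocol, and promise aliquots once that pilot reaches RIN 8.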